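When you test whether shell proteins form mixed hexamers by co-expressing them in E. coli, capturing a His-tagged bait and blotting for a FLAG-tagged partner, tag position can decide how readily you detect association. For Synechocystis CcmK3 and CcmK4, tagging both C-termini recovers less bait and gives a weaker partner band, so you could dismiss a pair that does co-assemble. Tagging both N-termini also weakens the signal.

For this pair, put His4 on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. Expect an intense FLAG band, though weaker than a CcmK4/CcmK4 control. The eluate contains true mixed hexamers, probably mostly one CcmK3 to five CcmK4, alongside CcmK4 homo-hexamers. Which design best reflects mixing of untagged proteins is not established.

Why the same-end designs give less signal is unknown. Each subunit may simply have its own poor terminus. C-terminally tagged CcmK4 runs as multiple bands, possibly through proteolysis, yet still gives a clear signal when paired with itself.

Opposite-end tagging is no general rule. Tagging both C-termini gives control-level signals for Synechocystis CcmK1 and CcmK2. In the Synechococcus elongatus PCC 7942 pair, CcmK3 co-purifies with His6-tagged CcmK4 regardless of tag position, though as a comparatively faint band.

One workable expression setup gives each gene its own T7 promoter and terminator, with growth at 37°C and induction with 0.2 mM IPTG for three to four hours. Use a soluble subunit as bait, and co-express His-tagged and FLAG-tagged copies of it as a positive control. Check bait recovery before interpreting a faint blot. In pairwise co-expression, Synechocystis CcmK3, which is insoluble alone, abolishes recovery of C-terminally His-tagged CcmK1 and reduces that of similarly tagged CcmK2 and CcmK4. An eluate without bait says nothing about mixing.

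For an untested pair, run lysate, soluble fraction and eluate on a stained gel and an anti-FLAG blot beside that control. Keep a design that gives intact bait and a clear partner band, provided that band is absent when you mix separately expressing cells before lysis. If the bait is scarce or fragmented, first try moving its tag. If the bait is fine but the partner is faint, try moving the partner's tag before concluding that they mix poorly.

Settle tag positions against the control before committing to a parent construct, and for Synechocystis CcmK3 and CcmK4, start with N-terminally His-tagged CcmK4 and C-terminally FLAG-tagged CcmK3.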